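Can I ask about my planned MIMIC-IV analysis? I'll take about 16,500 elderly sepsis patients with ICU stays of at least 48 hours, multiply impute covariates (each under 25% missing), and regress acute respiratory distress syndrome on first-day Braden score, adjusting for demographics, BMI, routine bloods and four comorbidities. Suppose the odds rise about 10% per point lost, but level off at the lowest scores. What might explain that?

The likeliest explanation is that the Braden score tracks how ill and dependent a patient is, and stops discriminating near the bottom of its range. It rates sensory perception, moisture, activity, mobility, nutrition and friction. Across the middle of the scale, losing points marks the change from an alert, mobile patient to one who is obtunded, immobile and unfed, which goes with more severe sepsis, aspiration and lung injury. By the lowest scores, most patients are already bedbound and many are sedated and ventilated. Further points lost for moisture or friction say much about the skin and little about the lungs. Some may also have low scores because respiratory failure has already led to intubation.

Two other things could add to the flattening. The sickest patients may die before ARDS is recognised, or before reaching your 48-hour threshold, leaving a hardier group at the lowest scores. Few patients will score near the minimum of 6, so that end of the curve will also be imprecise.

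The imputation is an unlikely explanation. You are filling in only covariates, so it can affect the curve only through the adjustment. To create this shape, the imputed values would have to be badly wrong for a strong confounder, particularly among low scorers. With at least three quarters of each covariate observed, and the outcome and Braden terms included in the imputation model as usual, any distortion should be small.

Fit a restricted cubic spline and show its confidence band with the number of patients at each score. Then look at the curve by first-day ventilation status and tabulate early deaths by score. If the band is reasonably narrow at the low end, report that the odds of ARDS rise about 10% per point lost until a plateau, below which the score adds little information about risk.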